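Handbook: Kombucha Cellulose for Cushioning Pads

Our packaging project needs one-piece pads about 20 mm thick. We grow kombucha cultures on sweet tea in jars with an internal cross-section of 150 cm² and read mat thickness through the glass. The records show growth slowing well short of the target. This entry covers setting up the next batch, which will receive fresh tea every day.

1. Cut woven stainless steel mesh with roughly 1 mm holes. Cellulose must enter the holes to hold. It fails to grip at about 0.2 mm, and 2 mm holes retain more of the pad at harvest.

2. Secure the mesh horizontally and bring the inoculated tea just up to it. This ties down the first mat. Otherwise, even small top-ups can sink it, and successive replacements accumulate as disconnected sheets.

3. After the mat develops, add 15 mL on top daily without moving the mesh. This supplies a 1 mm depth of nutrients to sustain upward growth.

4. Log thickness and look for trapped liquid, which warns of separation. Examine the anchoring before cutting back the tea for persistent pooling.

5. Peel, rinse and slice through the pad. Visible bands are acceptable if they stay joined.

6. Run neighbouring hole sizes and feed volumes in the first batch, comparing grip, separation and peeling loss. These are approximate settings for pure Komagataeibacter xylinus, and kombucha may behave differently.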